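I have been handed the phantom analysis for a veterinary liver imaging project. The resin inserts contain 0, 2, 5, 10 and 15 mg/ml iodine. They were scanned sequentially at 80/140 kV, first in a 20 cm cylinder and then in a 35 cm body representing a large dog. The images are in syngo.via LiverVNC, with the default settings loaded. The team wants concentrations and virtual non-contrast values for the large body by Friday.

Is there any reason to change the defaults? The beam-hardening correction reads the entered ratio as a head-sized iodine value and adapts it to the object's size. That causes trouble when the target is calcium, whose ratio moves less. At abdominal size, sequential scans then leave calcium behind and read about a fifth low, and split-filter scans can saturate high or low. The ratio can climb with size in the first mode and drop in the second, so a calcium job would require measuring the trend and disabling the correction.

These inserts contain iodine. The correction is being applied to the material it was built for, so I will use the ordinary workflow.

1. I will keep the iodine beam-hardening correction on.
2. I will keep the head-sized iodine ratio for 80/140 kV. The 20 cm images let me confirm it quickly as the slope of low-energy HU against high-energy HU. The software handles the move to 35 cm, so the large body's slope does not belong in that field.
3. I will check that the basis materials suit the inserts, which here means fat and resin.
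4. I will run the decomposition on the large body and place equal regions in the middle of each insert, staying clear of the edges and averaging over several slices.
5. I will export the iodine concentrations and set them beside the nominal values.
6. I will export the virtual non-contrast values and compare them with the iodine-free insert. Resin has its own attenuation, so that insert shows what complete removal should look like.

Friday's report will give the mean and standard deviation for each insert, together with the ratio, basis materials and software version. The existing scans cover everything I need, and I can start processing today.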